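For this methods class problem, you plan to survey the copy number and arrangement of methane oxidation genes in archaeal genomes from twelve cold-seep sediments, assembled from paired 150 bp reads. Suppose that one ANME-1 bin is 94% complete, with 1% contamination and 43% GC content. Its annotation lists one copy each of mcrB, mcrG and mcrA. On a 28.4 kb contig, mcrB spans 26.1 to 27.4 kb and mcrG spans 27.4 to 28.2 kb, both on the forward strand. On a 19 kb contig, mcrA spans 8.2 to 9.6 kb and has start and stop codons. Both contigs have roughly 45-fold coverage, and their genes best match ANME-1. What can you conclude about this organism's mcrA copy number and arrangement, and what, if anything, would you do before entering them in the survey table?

It's tempting to enter one mcrA in an ordinary operon split by the assembly, so let's see whether the pieces fit. After mcrG we have 28.4 − 28.2 = 0.2 kb of contig. If mcrA came next, we'd expect to find it at the edge of another contig. Yet ours is complete, with 8.2 kb on one side and 19 − 9.6 = 9.4 kb on the other. Neither orientation puts it beside mcrG in an end-to-end join.

Could that contig belong to another organism? Matching coverage and taxonomy argue against an unrelated contaminant, though a close relative remains possible. We could also have a truly separate mcrA, or a misjoin.

But we should ask why the first contig stops just where mcrA ought to begin. If the genome has two nearly identical copies, one in the operon and one elsewhere, ordinary 150 bp read pairs couldn't span a repeat of 9.6 − 8.2 = 1.4 kb. The assembler might build the gene once, in one neighborhood, and leave the other broken.

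Nothing given excludes that. Completeness and contamination scores wouldn't register a collapsed duplicate, and doubled depth over so short a stretch would add only 45 × 1.4 / 19, or about 3-fold coverage, to the contig's roughly 45.

So before entering a number, we'd map the reads back and inspect depth and pairing around mcrA. Two collapsed copies should give about 2 × 45 = 90-fold depth over the gene, with pairs linking its start both to mcrG and to its assembled neighbor. A single separate copy should give even depth and only its assembled flanks. A misjoined single operon should give normal depth, links to mcrG and poor support for the present upstream junction.

Our leading expectation is a collapsed second copy, though only with moderate confidence. Until the mapping is done, we'd record “at least one mcrA; mcrB and mcrG adjacent; copy number and linkage unresolved.”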